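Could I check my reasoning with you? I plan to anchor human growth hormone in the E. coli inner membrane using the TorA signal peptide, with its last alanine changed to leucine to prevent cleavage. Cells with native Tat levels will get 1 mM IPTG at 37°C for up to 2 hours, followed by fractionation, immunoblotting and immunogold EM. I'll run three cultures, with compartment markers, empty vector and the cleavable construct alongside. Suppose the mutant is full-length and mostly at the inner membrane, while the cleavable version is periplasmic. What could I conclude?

The TorA signal peptide directs a folded passenger to the Tat translocase, and signal peptidase I then releases it by cutting on the periplasmic face of the inner membrane. The peptidase needs small residues at positions −1 and −3, so a leucine at −1 should obstruct cutting while leaving the twin-arginine motif and hydrophobic core intact. The retained peptide can then act as a tether. There are other alanines near the junction that might offer an alternative cleavage site, but a full-length product would tell you that little of this is happening.

What gives me a moment's pause is that 1 mM IPTG at 37°C can overwhelm native Tat capacity, and hGH readily aggregates. Inclusion bodies can pellet with membranes and pass for anchored protein on a blot. Would that fool you here? Aggregates would appear in EM as gold clustered over dense cytoplasmic bodies, often at the poles, whereas anchored protein would follow the cell outline. Your cleavable construct also differs by just one residue and reaches the periplasm under the same induction, so the cells can evidently export this passenger. With the markers checking your fractions and the empty vector checking the labelling, aggregation is a poor explanation for the result you describe.

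So I think your reasoning holds. If the three cultures agree, you can conclude that the alanine-to-leucine change blocks processing and that the uncleaved fusion is retained at the inner membrane, while cleavage normally releases hGH into the periplasm. The natural interpretation is that the signal peptide serves as the anchor.

That establishes location, which is what you set out to do. Immunogold cannot resolve the two faces of a membrane, so if you later want to say that the hGH faces the periplasm, test its protease accessibility in intact and lysed spheroplasts.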